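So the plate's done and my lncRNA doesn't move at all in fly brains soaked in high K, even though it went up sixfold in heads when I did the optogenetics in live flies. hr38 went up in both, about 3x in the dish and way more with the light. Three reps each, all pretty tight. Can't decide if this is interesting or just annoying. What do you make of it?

Mildly annoying for now, though the sixfold result is still worth chasing. My best guess is that the response in the dish was simply too weak or caught too early. hr38 responded far less there, and a lncRNA that scales with it could easily look flat. If hr38 rose 30-fold with light, for example, proportional scaling would predict only about 1.3-fold for your transcript in KCl.

How long was the soak? Fly brains induce these genes more slowly with KCl than with optogenetics. If it was an hour or less, repeat at 90 minutes with time-matched saline, and at 120 if you can, since the peak is uncertain.

The next possibility is that you are comparing heads with brains. Heads include eyes, fat body and muscle, so the induction could be in tissue you dissect away. It could also be a response to the light or its heat, which you can exclude with identically illuminated flies lacking the channel. Finally, dissection may have already raised the lncRNA in your saline controls, leaving it little room to climb.

I'd also do one more optogenetic experiment. Use your usual stimulation, two weaker doses, unlit flies and the no-channel control, all collected at the same time after light onset. For the full dose and unlit groups, also split about ten heads per replicate into brain and remainder, dissecting quickly in cold saline and lysing straight away. Put your leftover explant cDNA on the same plate, so you can see whether the saline controls sit above fresh brains. Glance at the raw Cts too, since a flat signal in the thirties, or near the no-RT control, may just be background.

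If the lncRNA appears with a longer soak, it was timing. If it stays flat at a light dose that gives threefold hr38, stimulus strength explains it, and I'd carry on in live flies. If it rises only in the remainder, you have a response outside the brain. If it rises in brains and still responds at that matched dose, yet ignores longer KCl, it gets properly interesting, because it may need patterned firing, intact circuits or a signal from the body. I'd then confirm with dTrpA1, including temperature-matched controls, and use HCR to find the cells.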